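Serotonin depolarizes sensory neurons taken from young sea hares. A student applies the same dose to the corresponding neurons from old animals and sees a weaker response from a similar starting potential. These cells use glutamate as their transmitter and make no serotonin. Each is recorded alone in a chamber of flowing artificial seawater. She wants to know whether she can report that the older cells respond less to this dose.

**When can a weak response conceal a fully sensitive cell?**

This happens when surrounding tissue already releases enough modulator to saturate the response. One then suppresses production and checks whether the same dose works again.

**Could that explain these recordings?**

No. Each neuron has no neighbors, makes no serotonin, and sits in continuously replaced seawater, so there is no background supply.

**How should she proceed?**

She should subtract each baseline from the potential in serotonin and compare the ages, treating animals as replicates. A reliable difference can be reported as reduced responsiveness.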